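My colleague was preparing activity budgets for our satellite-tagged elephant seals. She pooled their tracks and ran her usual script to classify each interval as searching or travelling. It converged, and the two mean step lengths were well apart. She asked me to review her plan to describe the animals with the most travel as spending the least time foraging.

That interpretation is premature, however cleanly the model converged. A lone search state can push wide, meandering search into travel, penalising some seals far more than others. She should also fit a pooled hidden Markov model containing focused search, broad search and transit, then map the two classifications side by side. If the extra state coherently picks out winding stretches and leaves transit fast and straight, she should sum both search states for each seal and see whether her ranking holds. Either ranking concerns putative foraging until feeding is independently confirmed.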